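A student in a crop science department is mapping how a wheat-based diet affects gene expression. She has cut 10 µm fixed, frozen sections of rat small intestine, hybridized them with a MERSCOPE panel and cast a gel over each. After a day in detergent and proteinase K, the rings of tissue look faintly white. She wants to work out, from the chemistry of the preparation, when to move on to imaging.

Start with what the camera records, which is probe fluorescence plus background. The gel anchors the RNA, allowing protease and detergent to strip away proteins and lipids that scatter light and contribute background.

Next, ask what makes a section visible. Its haze is the sum of removable material and any material that resists treatment. In young wheat inflorescences, cell walls probably supply a lasting second term. Haze there persists in usable samples, so timed digestion and fluorescence checks must decide readiness.

Here, wheat was only the food. The section is rat intestine, whose cells have no walls, so that term drops out. Remaining whiteness therefore tracks unfinished clearing, and transparency is a sound endpoint.

It follows that she should use the standard animal protocol. She keeps clearing at the manufacturer's stated temperature, replenishing reagents and observing time limits as instructed, until the rings turn transparent. She then washes the gels, applies DAPI and PolyT, verifies the staining and starts the run.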